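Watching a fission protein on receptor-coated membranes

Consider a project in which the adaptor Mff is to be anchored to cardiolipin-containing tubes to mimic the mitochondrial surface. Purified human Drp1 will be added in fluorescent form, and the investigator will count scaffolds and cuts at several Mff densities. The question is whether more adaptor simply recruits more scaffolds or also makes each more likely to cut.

Start with C-terminal mEGFP, avoid Alexa 488 maleimide on native cysteines, and establish that the probe by itself binds membranes and is stimulated by lipid.

A small dye looks like the milder modification, but this one leaves Drp1 with almost no GTPase response to cardiolipin. GFP at either end is damaging too, and can more than halve activity. These effects are known for purified human isoform 3 without adaptors, and Mff cannot be assumed to prevent them. Laboratories also differ in their findings, which is why your own batch needs checking.

First, clear aggregates by centrifugation. Keep unlabeled Drp1 out of the probe, since its activity could obscure a defect.

Second, measure GTP hydrolysis with malachite green. Use 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Compare lipid-free reactions with reactions containing 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Include wild type and, for any dye, mock-labeled protein. Look for a clear increase with lipid.

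Third, leave the probe for ten minutes on adaptor-free tubes containing 25 mol% cardiolipin, then wash and image. Accept it only if it passes both assays, because bound protein can still be inactive.

Fourth, if it fails, put N-terminal mEGFP or BODIPY-FL iodoacetamide, at roughly two dyes per monomer, through the same tests. BODIPY-FL can preserve stimulated activity, although it elevates the basal rate and its suitability for severing is unsettled.

Finally, take the conditions that work on bare tubes as the starting point for coated ones. Mix 0.5 µM C-terminal fusion with 0.5 µM unlabeled Drp1 at 25 °C, build scaffolds with GMP-PNP, and trigger cutting with 1 mM GTP. Compare with unlabeled Drp1 at the same tube radius and Mff density, and proceed to the density series when cutting is comparable.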